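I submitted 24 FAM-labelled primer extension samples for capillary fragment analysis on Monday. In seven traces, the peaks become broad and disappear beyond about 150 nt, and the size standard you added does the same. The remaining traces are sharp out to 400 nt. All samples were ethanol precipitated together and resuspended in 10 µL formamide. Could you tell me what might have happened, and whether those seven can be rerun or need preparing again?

Those seven can most likely be rerun without preparing them again. Because the size standard deteriorates too, the problem lies in injection or separation, rather than in your primer extension.

The likeliest cause is a capillary or polymer problem, such as a bubble, an incomplete polymer fill or ageing capillaries. Residual salt or ethanol is the next possibility, since pellets precipitated together can still wash and dry differently, although salt more typically weakens the whole trace. Overloading is worth considering if the early peaks are off scale.

Please send us the seven sample names so that we can check whether they shared capillaries or an injection, and look at the run current. The quickest test is to reinject them with fresh polymer, in different capillaries, alongside one of your good samples. Injection consumes very little, so there should be enough, although we may need to add fresh formamide.

If they come back sharp, nothing more is needed. If the same seven fail while the good sample runs well, try a fivefold dilution in fresh formamide if signal allows, or a cleanup with two 70% ethanol washes after reprecipitation. Only repeat the extensions if that fails. Meanwhile, keep any leftover material at −20 °C in the dark.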